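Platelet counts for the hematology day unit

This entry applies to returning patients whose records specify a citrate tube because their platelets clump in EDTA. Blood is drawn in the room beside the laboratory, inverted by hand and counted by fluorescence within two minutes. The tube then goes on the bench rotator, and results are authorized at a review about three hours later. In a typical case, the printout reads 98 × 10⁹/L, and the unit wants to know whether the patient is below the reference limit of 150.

These results need only the usual dilution correction.

1. Check the collection and analysis times. A citrate tube counted after three hours of gentle rotation loses about 30% of its platelets to clumping, roughly double the loss at rest and more than the usual 10–20% allowance. A mildly low result would then probably reflect a normal count. Day unit tubes are counted before they reach the rotator, so that loss does not affect the printout.

2. Check the fill, look for clots, and review the flags and a film made at the time of counting. Underfilling changes the dilution, and some patients' platelets also clump in citrate. Recollect if the specimen is unsuitable.

3. Multiply by 1.1, unless the software has already done so. This accounts for the liquid anticoagulant. In the example, 98 × 1.1 gives about 108 × 10⁹/L.

4. Report 108 × 10⁹/L as a low count, stating that it is a dilution-corrected citrate result. Add nothing for the wait before authorization, because the measurement was already complete. Even fresh citrate can read about a tenth below EDTA, but that difference would not bring this patient to 150.

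5. Compare the result with the patient's earlier, promptly analyzed citrate counts. Matching the tube type and timing keeps handling differences from appearing as a clinical trend.

6. Draw new blood if a repeat is requested. The retained tube has been turning since analysis, so rerunning it could suggest a fall that never happened in the patient.

7. If a future sample will have to wait, collect it into magnesium sulfate and stand it in a rack, inverting only at collection and just before counting. It holds well for three hours at rest, but loses about as much as citrate when rotated. Ordinary EDTA samples barely change on the mixer, which is why their handling rules differ.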